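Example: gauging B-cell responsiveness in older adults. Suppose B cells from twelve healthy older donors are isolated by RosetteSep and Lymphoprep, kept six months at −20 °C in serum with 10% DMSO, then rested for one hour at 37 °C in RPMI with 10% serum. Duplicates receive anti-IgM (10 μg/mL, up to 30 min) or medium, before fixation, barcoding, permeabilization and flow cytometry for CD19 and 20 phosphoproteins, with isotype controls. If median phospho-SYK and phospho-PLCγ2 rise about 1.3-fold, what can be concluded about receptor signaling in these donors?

Before attributing a 1.3-fold rise to the donors, consider what state the cells were in. Healthy B cells given this much anti-IgM usually raise phospho-SYK and phospho-PLCγ2 severalfold within minutes, and properly cryopreserved cells keep much of that response. Freezing as such would therefore worry me little.

Six months at −20 °C is another matter. Serum with 10% DMSO is only partly frozen at that temperature, leaving cells in a concentrated liquid of salts and DMSO while ice recrystallizes and degradation continues. Stable storage needs temperatures below roughly −130 °C. I would expect most of these cells to be dead or badly damaged, and an hour of rest won't repair them.

Your readout would hide this. Dead cells can retain CD19, no viability dye is included before fixation, and isotype controls say nothing about signaling competence. Nonresponding cells would pull the stimulated median toward the unstimulated one, and duplicates would agree because they share the damage. There is also no identically handled young group against which to judge an effect of age.

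You can't conclude that receptor signaling is weak in these donors. The small rise most likely reflects storage injury, with at most some residual responsiveness. Thaw a spare vial to check recovery and viability, then repeat with fresh cells or cells frozen at a controlled rate and kept in liquid nitrogen. Include a fixable viability dye, early readings at about 2 to 5 minutes, and younger donors if age is the question. Gating on the survivors in the present samples won't reliably rescue them.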